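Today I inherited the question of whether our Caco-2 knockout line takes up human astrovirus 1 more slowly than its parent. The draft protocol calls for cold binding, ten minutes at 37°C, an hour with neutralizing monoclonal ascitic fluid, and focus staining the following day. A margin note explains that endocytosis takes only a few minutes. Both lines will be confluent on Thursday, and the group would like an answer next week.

What I will actually count is virus that this antibody can no longer stop, and textbook endocytosis times do not predict that. With a monoclonal, I should expect half-escape at roughly an hour. That is later even than genome release, at about three quarters of an hour, and a serum can need two hours. Ten minutes could leave both lines almost blank.

Those estimates rest on very few reagents, so I need my own curve. I will fix the antibody dilution, exposure and temperature, then treat parental cells after 0, 30, 60, 120, 180 and 240 minutes of warming. The zero wells should be essentially empty. I will add earlier points if 30 minutes is already past halfway, and later ones if counts keep rising.

My working interval will be where foci with antibody divided by foci without it crosses 0.5. Both lines then get that interval, each normalized to its own untreated wells. A smaller knockout fraction would suggest slower entry, which I will check by neutral red photoinactivation.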